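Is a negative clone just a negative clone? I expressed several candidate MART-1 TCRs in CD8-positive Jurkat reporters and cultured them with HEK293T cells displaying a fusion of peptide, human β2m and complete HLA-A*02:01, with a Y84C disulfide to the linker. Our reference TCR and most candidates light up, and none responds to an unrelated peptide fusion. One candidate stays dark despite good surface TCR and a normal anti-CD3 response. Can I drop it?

Such patterns arise because candidate lists usually include some receptors that bind too weakly or recognize something else. The presenting construct becomes suspect when even a proven TCR stays silent, as can happen with HLA-A2/H-2Kb chimeras combining mouse β2m with Y84A or a disulfide trap. Your molecule is wholly human, and your reference receptor recognizes it, so keep it and read the result normally. Repeat the coculture once with the same controls. If that candidate remains dark, record it as nonreactive in this assay and take the responders forward to peptide titrations.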